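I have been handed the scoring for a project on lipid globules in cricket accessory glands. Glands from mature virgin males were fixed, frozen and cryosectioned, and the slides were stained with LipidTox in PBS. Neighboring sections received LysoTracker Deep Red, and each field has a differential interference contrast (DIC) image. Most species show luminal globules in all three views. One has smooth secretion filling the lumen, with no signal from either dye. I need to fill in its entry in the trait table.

These glands were sectioned before they were stained, so the dye was applied directly to the cut face of the secretion. That determines how I read the dark lumen.

I would hesitate if they had been stained whole. Dye then has to cross the epithelium, which can keep it out in one species even when relatives stain well. More males would only reproduce the barrier, and I would have to enter unknown until glands had been punctured and restained. Here the blade has already bypassed the wall. Puncturing would add nothing, and I can score the slides in the ordinary way.

First, I will match each fluorescence field to its DIC image and outline the lumen, so that I do not count droplets in the epithelium. Secretion fills the lumen of the negative species, so I am not looking at a hole left by material falling off the slide.

Second, I will compare that species with positives from the same staining run at the same imaging settings. Their globules show that the reagents worked and that such structures survive the processing.

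Third, I will mark as present every species whose luminal structures stain with LipidTox. LysoTracker is not lipid-specific and DIC cannot identify lipid, so both serve as supporting evidence.

Fourth, I will mark the remaining species as absent. Its exposed contents are negative with two chemically different dyes, and DIC shows nothing like the globules of its relatives. There is no conflict that would call for unknown.

Finally, I will record the preparation and the three observations beside the score, and describe the smooth secretion separately. My wording will be "no detectable neutral lipid structures," because these images cannot exclude polar or finely dispersed lipid. The table can be finished from the material I already have.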